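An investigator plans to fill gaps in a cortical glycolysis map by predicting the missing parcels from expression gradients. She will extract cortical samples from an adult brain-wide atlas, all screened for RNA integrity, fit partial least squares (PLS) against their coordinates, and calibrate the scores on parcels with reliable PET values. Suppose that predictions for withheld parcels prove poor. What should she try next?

Degraded postmortem RNA is the obvious suspect, but the samples have already been screened for it.

Notice instead that the place where predictions are needed has also determined where the predictors are learned. These need not coincide. Within a fairly uniform region, spatial trends are faint, and contrasts with neighbouring regions probably help to define them. Here the neighbours are the noncortical structures left in the atlas. Without them, the gradients may track glycolysis less well, and she could abandon a usable approach. Whole-brain fitting can improve the explanation of this map, on evidence from one atlas, but better gap filling remains to be shown.

She should next refit the PLS with subcortex, brainstem and cerebellum included, correcting donor effects over the combined set. She should select components by cross-validated prediction of standardized (|x|, y, z), and then compute scores for all samples. The restriction to cortex comes only at this point, when scores are interpolated onto the surface and averaged by parcel. Finally, she should recalibrate against glycolysis and compare the two versions on identical withheld parcels, adopting the whole-brain version if its errors are smaller.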